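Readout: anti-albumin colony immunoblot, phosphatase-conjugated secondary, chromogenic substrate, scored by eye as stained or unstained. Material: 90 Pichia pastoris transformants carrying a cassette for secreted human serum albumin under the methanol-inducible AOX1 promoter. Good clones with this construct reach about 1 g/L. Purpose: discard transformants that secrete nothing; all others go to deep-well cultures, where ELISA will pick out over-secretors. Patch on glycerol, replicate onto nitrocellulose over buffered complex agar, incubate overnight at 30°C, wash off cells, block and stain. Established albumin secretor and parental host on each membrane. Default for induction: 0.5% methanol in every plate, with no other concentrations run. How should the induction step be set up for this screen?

The mistake that would cost us here is throwing away a real secretor, since a dud that slips through only takes up a well. So could 0.5% methanol leave a useful clone unstained?

Glycerol represses AOX1, and the patches start on it. But replication carries over only a thin layer of cells and very little medium, so that should be consumed early in the night. Methanol evaporates and gets used up too, though a 25 mL plate holds about 100 mg, which is plenty for small patches under a lid overnight. Slow methanol utilizers still induce at this concentration, and if a whole plate failed, the established secretor would tell us.

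Is one night enough for a weaker clone? Good ones reach about 1 g/L, or a microgram per microliter. We won't match that on a plate, but the membrane catches protein directly beneath the cells, and phosphatase staining detects around a nanogram. Even one microliter's worth at a hundredth of that titer is ten nanograms. The complex medium contributes mostly small peptides, which shouldn't compete for the membrane enough to erase that margin.

If anything, I'd expect the stain to saturate, with middling and excellent clones looking equally dark. That would be a reason to titrate methanol downward if we were ranking them. But we're only calling stained or unstained, and the ELISA does the ranking, so a saturated spot gives the right answer. Weaker induction would just push low secretors toward the discard pile.

What about false positives? Host phosphatase or antibody cross-reaction with yeast or medium would show up on the parental patch. A little lysis, or spread from a strong neighbor, might let a nonsecretor through, but the ELISA will remove it, and all 90 would fit in one deep-well block anyway.

So I don't see a decision that a methanol series would improve. Go ahead with 0.5% methanol in every induction plate, overnight at 30°C, and send on everything that stains above the parental host.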